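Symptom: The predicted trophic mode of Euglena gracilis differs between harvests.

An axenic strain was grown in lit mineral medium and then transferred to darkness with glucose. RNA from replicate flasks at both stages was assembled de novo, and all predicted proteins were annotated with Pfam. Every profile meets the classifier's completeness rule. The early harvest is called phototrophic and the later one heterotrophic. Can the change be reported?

A species bin drawn from community RNA contains only transcripts resembling its reference, so database gaps can imitate silent genes and alter trophic calls. Such data need binning again with a second database. Here, the flasks hold one organism and all its proteins went straight to annotation. No taxonomic reference filtered them, so there is no binning to repeat. Proceed normally by confirming that replicates agree and the training scaler was applied. Then report the predicted change, which fits Euglena's known ability to grow on organic carbon in darkness.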